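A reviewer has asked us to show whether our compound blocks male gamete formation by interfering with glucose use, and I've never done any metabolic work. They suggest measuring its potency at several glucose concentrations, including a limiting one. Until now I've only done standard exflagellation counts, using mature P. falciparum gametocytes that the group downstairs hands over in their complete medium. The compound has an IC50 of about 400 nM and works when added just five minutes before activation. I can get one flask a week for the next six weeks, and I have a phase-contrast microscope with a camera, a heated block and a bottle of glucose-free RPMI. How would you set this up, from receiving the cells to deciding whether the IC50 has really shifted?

I'd run paired dose-response curves at three glucose concentrations from each flask, using week one to find the limiting level, probably near 0.1 mM. The main trap is carry-over, since RPMI contains 11 mM glucose and 10% serum alone adds about 0.5 mM, enough for full exflagellation. Omitting serum can make counts erratic even with ample glucose, so keep 0.1% human serum in your glucose-free RPMI from washing through activation, which adds only about 5 µM. Dialysed serum or 0.5% AlbuMAX would need validating first. Match your usual HEPES, bicarbonate and pH. Keep the protein constant, as binding affects potency, and recheck your 400 nM IC50 in low serum.

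Carry the cells upstairs at 37°C, keep everything warm and confirm that they exflagellate. Wash aliquots quickly three times at their test glucose concentration just before use, then hold them in it for 15 minutes, at about 1% haematocrit because red cells consume glucose too. Add compound for the last five minutes, then activate at room temperature with 100 µM xanthurenic acid in the same medium. At 15 minutes, film several fields for blind counting later. Stagger the tubes in mixed order, repeating vehicle controls throughout.

In week one, test 0, 0.03, 0.1, 0.3, 1 and 11 mM glucose alongside unwashed cells. Serum pools and strains may differ, so try slightly more serum if 11 mM falls short of unwashed cells. Choose a limiting level giving about half the normal count, an intermediate one and 11 mM. If cells still exflagellate at zero glucose, add a wash and lengthen the hold.

In weeks two to five, test vehicle and six threefold dilutions from 5 µM (lower if potency has risen) at each level, with constant DMSO, aiming for at least 100 centres per control. Keep week six spare. Normalise each curve to its own vehicle, then compare log IC50s paired by flask. I'd believe a shift of at least twofold that follows glucose concentration, with a 95% confidence interval for the ratio excluding one. An unrelated fast-acting inhibitor, tested at both extremes, shows whether starved cells are simply more sensitive to everything.

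A selective fall in IC50 at low glucose supports the reviewer's idea without proving it. No shift argues against competition with glucose, but leaves noncompetitive or downstream inhibition possible.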